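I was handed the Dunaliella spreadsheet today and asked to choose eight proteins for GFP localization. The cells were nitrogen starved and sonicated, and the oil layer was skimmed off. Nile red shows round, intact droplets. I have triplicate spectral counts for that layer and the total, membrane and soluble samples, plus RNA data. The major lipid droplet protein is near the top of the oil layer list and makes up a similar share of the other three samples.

The known coat protein is abundant but unenriched, so an enrichment filter would lose exactly the kind of protein I want. That can happen in usable crude material. With the droplets intact, I'll keep this preparation and take no cutoff from the marker.

I'll divide counts by length, normalize to each sample's sum and average. After dropping obvious contaminants, I'll choose mostly the highest reproducible entries, including a few with flat ratios. Induction and predicted anchors won't overrule that order. The ranking is only lightly tested, so Nile red colocalization must decide.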